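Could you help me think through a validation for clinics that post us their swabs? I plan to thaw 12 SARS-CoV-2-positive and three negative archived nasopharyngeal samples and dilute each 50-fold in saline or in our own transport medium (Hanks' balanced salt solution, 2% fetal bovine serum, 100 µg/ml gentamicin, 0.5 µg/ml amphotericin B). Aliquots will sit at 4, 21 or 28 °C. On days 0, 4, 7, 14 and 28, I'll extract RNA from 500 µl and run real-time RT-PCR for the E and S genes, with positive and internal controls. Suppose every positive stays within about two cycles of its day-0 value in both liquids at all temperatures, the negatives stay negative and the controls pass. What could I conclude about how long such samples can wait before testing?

Let's start with what we are comparing. Each stored aliquot is measured against the same specimen in the same liquid on day 0, so the extraction volume and any fixed effect of the liquid cancel. Differences between runs don't cancel automatically, but drift would have to hide several cycles of decay while the positive control still passed, which is unlikely.

Next we have the difference between our aliquots and a clinic's swab. Diluting 50-fold also dilutes mucus, nucleases and microbes, and normalising to day 0 cannot correct for that, because it affects the rate of loss. Thawed material may also have lost its most fragile RNA already. To cause missed diagnoses in typical positives, though, fresh swabs would have to lose many cycles of signal. Much of the RNA is sheltered in particles or membranes, and short PCR targets survive considerable fragmentation. We would also have seen stability both in bare saline and in serum-containing medium, with little sign of a temperature effect. A large loss over a few days in the post is therefore unlikely, although extrapolating to four warm weeks is less secure.

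Then we should size up the two cycles. That is up to roughly fourfold in template, which is immaterial for a sample at cycle 25 but could lose one already near the detection limit.

So we can conclude that, in these diluted specimens, E and S gene RNA remains reliably detectable for at least 28 days at 4, 21 and 28 °C, in either saline or your medium. That supports using either liquid, without refrigeration, for ordinary postal delays within that temperature range. We should state that borderline positives and hotter journeys are not covered, and check some fresh, undiluted swabs if you want to offer the full 28 days as a formal acceptance limit.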